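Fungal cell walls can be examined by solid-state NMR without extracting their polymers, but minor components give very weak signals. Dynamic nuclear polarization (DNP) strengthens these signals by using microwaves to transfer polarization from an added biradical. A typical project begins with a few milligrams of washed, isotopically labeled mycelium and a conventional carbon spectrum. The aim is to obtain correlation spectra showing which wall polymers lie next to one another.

The decisive step is to grind the mycelium in the radical solution. Stirring can leave the wall unenhanced however long it continues, probably because the radical cannot approach the tightly packed, partly hydrophobic polymers unaided. Forfeiting a 30-fold enhancement lengthens a noise-limited experiment roughly 900-fold.

Prepare fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Add 50 µL to about 5 mg of moist mycelium and grind with a mortar and pestle for 10–15 minutes. Pack about 3 mg into a 3.2 mm sapphire rotor and cool it to about 100 K.

Record matched carbon cross-polarization spectra with and without microwaves, and calculate ε = I(on)/I(off) at the anomeric peaks, 99–105 ppm. Enhanced glycerol does not establish that the wall is polarized. At 600 MHz, a wall value near 30 and a buildup time of 3–5 seconds indicate good radical distribution. Regrind if only the solvent is enhanced, and check the radical and microwaves if nothing is.

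These figures rest on limited evidence, so test each new fungus before scheduling long acquisitions.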